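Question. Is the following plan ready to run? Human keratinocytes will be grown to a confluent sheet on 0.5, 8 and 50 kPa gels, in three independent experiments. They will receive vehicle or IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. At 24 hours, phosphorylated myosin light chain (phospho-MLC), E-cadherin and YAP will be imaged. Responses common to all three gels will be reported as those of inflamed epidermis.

Model answer. The plan varies one property of the model while leaving its organisation fixed. Consistency across such a series says nothing about differences that every condition shares, and a signal carried by other structures in real tissue may respond quite differently.

Every gel here bears a single layer attached to matrix. None has differentiated suprabasal cells with phospho-MLC at their borders. Loss of this border signal, possibly through weakened junctions or impaired differentiation, cannot be seen. The gels will agree, lending confidence to a wrong claim that epidermal myosin phosphorylation increases.

The plan is therefore not ready. These cytokines elevate monolayer phospho-MLC over this entire stiffness range, yet reduce it in stratified epidermis at the same time point. The junction disruption and nuclear YAP do carry over, but neither is evidence of more phospho-MLC.

Add treated and vehicle cultures of reconstructed epidermis, keeping one gel as a stimulation control. Stain phospho-Ser19 and phospho-Thr18/Ser19 MLC, subtract background, and calculate treated/control ratios within each model. Check individual layers and border continuity, and base all statements about epidermal myosin on the stratified cultures.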